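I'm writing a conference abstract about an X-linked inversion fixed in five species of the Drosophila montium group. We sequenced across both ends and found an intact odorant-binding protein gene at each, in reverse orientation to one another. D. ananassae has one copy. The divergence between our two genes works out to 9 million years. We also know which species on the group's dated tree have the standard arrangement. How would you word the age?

Most people would quote 9 million years, but that dates the duplication. An inversion breaking between older tandem genes leaves exactly your pattern, and neither parsimony nor a single-copy outgroup excludes that history.

Read two dates from your tree: the five carriers' common ancestor and their separation from the closest standard species. Lead with that range. Then add, "Assuming no later gene conversion, the inversion is no older than about 9 million years." Equate the two ages only if the range agrees and the junctions show staggered-break remnants, such as shared noncoding DNA with partial genes.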